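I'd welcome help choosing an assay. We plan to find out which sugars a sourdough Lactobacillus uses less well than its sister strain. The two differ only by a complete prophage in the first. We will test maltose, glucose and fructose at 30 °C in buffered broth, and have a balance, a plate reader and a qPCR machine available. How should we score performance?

Notice that the one difference between your strains is capable of removing cells as well as slowing them. When removal is possible, a small harvest may be the remnant of a large crop. If one sugar favours prophage activation, a final weight or turbidity would understate growth on it, and you could go hunting for a transport defect that doesn't exist.

There is a precedent in E. coli K-12. With the O104:H4 outbreak Stx2a phage aboard, it can double normally in plain LB, only to decline early in stationary phase to about 10-30% of the parent's final density, seemingly by spontaneous induction. Even among Stx2a phages that isn't dependable, as 933W lysogens can shed no detectable phage uninduced. Your strain could go either way.

Use the plate reader for at least 24 hours, continuing well into stationary phase, and score rate, peak and final density separately. On every sugar, use qPCR to compare a phage gene with a chromosomal gene, in both the exponential starter and the final whole culture. Suspect lysis where density falls and that ratio jumps. Attribute a defect to sugar use only where it doesn't track the phage copies.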